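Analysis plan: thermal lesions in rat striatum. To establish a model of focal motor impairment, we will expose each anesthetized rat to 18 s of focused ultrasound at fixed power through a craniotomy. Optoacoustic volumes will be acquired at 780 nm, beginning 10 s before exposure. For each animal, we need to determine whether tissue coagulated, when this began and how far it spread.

The endpoint will be interrupted heating. Peak gain can miss the core, which dims as coagulation probably scatters light away. We will average baseline-relative change in thin ellipsoidal shells around the focus and fit A(1 − exp(−t/τ)) to sonication frames only. Shells that rise above noise, turn downward and give R² < 0.95 will count as lesioned. The innermost downturn gives probable onset, and the outermost lesioned shell brackets the boundary. Because findings differ between laboratories, we will check the signal's direction and our cutoff against rat histology.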